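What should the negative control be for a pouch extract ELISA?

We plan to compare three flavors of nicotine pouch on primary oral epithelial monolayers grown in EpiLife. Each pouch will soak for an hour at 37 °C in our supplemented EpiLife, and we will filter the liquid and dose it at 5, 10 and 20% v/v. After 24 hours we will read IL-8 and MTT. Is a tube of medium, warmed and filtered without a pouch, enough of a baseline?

Yes, that is the right baseline for your design.

Pouch experiments need more care when the extraction liquid is artificial saliva. A day in 5–20% protein-free saliva raises IL-8 in primary oral epithelial monolayers in EpiLife, increasing with dose to as much as about 15-fold, although MTT looks normal. People using that liquid should measure its effect on each endpoint before settling on a recipe, percentage and model. Where practical, they should use 3D EpiOral tissue, which has no consistent IL-8 rise.

Your pouches, however, soak in the cells' own medium. No saliva reaches the wells, so your pouch-free tube already matches the vehicle.

Fill it from the same bottle, warm it for the same hour, and pass it through the same type of filter. Add it at 5, 10 and 20%, and divide the IL-8 for each extract by that of the corresponding control. Keep your usual positive control, and read MTT alongside so that you can recognize cell loss. Go ahead with the three flavors as planned.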